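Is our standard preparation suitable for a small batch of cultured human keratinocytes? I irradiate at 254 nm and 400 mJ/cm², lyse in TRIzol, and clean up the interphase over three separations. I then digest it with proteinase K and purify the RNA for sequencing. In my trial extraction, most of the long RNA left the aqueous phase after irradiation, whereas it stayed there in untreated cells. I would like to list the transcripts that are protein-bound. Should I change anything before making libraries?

You can keep your preparation. UV becomes a bottleneck when the goal is to identify proteins from limited material, because it appears to crosslink only a small proportion of those sitting on RNA. For that purpose, 0.1% formaldehyde for 10 minutes gives a much better yield.

You digest the proteins away and sequence the RNA. A few crosslinks are enough to pull a transcript into the interphase, so sparse crosslinking can still give good RNA recovery. Your trial extraction already shows the shift in the very material you intend to measure. Capturing more protein per transcript would offer you little.

Go ahead at the same UV dose. Process unirradiated cells alongside to define the background, retain some total RNA as an input reference, and check RNA amount and integrity before library preparation. Use independent cultures as replicates, and call transcripts protein-bound when their interphase recovery depends reproducibly on irradiation. The libraries will tell you which RNAs carried protein, although they will not reveal which proteins or how many were attached.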